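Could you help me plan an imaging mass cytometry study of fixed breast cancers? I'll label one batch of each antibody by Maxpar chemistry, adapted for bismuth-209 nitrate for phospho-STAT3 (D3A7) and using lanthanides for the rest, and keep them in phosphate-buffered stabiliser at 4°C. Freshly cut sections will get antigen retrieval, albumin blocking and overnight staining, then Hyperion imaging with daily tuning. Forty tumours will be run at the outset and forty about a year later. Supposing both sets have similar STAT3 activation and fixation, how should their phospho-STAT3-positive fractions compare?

If I imagine the second set giving the wrong answer despite perfect tuning and good lineage staining, I look for something that aged unobserved. Freshly cut sections largely protect the phospho-epitope, and tuning checks the instrument. Neither tells me how much metal remains on the phospho-STAT3 antibody.

That conjugate differs from the rest. Maxpar polymers use DTPA-type chelators, which retain lanthanides well. Bismuth binds strongly too, but exchanges out of open-chain chelators comparatively readily, hydrolyses at neutral pH and forms an extremely insoluble phosphate. A year in phosphate buffer gives any released bismuth a lasting sink. The antibody could still bind normally while carrying less label, and the lanthanide channels would give no warning.

How much loss would matter? Phospho-STAT3 staining is often weak and graded, so I would expect even a roughly 30% decline to push many cells below a fixed threshold. Bismuth conjugates can be usable for extended periods, and I can't calculate this batch's decay, but a loss of that size over a year is credible.

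My best expectation is therefore a lower positive fraction in the later forty, despite similar biology, with the size measurable only by testing. I would put D3A7 on a sensitive lanthanide channel and preferably freeze single-use aliquots of the antibody cocktail at −80°C, or run all eighty together. I would also include fresh sections from the same phospho-STAT3 reference block in both rounds, checking them before staining the later tumours.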